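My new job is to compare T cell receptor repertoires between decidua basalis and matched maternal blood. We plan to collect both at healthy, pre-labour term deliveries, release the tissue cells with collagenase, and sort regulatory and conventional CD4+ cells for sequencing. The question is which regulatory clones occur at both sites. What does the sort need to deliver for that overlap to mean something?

A repertoire is read from whichever cells reach the collection tube, so a clone that I gate out looks absent. In human term decidua digested with collagenase, some Tregs carry CD127. Using CD25-high CD127-low at both sites would remove those above the threshold from my tissue repertoire, and a post-sort purity check would never show it.

For blood I can keep that gate, with CD25-low CD127-positive conventional cells. For decidua I'll begin with live CD4+ T cells and take CD25-high CD26-low as Tregs and CD25-low/intermediate as conventional, ignoring CD127. I should expect roughly four in five cells in that Treg fraction to express FOXP3 and Helios, so I can't call every sequence regulatory.

Since labs get differing results, I need a pilot on our own digest. I'll stain CD4, CD25, CD26 and CD127, then fix and stain both transcription factors. With one CD25-high boundary, I'll count double-positive cells in each candidate gate. Dividing by all cells in that gate gives purity, and dividing by all double-positive CD4+ cells gives recovery. I'll choose on both before making any libraries.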